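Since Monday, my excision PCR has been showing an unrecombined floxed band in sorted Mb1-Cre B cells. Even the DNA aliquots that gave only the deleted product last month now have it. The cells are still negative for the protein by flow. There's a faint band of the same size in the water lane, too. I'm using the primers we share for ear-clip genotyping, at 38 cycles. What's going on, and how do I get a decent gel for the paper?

This is almost certainly contamination with floxed amplicon from genotyping, probably in the shared primers. The water band and the change in previously clean DNA both point that way, and flow says your deletion is fine.

- Replace the primers, water and master mix together, and keep your own aliquots. To find the source, run water controls with each old reagent swapped in singly.
- Set up away from gels and PCR products, with filter tips and clean pipettes. Wipe surfaces with fresh 10% bleach, then water, since ethanol won't destroy DNA.
- Retest the old DNA with clean reagents. If the band remains while the water is blank, those aliquots may now be contaminated, so extract from a fresh sort.
- Use about 30 to 32 cycles with 20 to 50 ng DNA, as 38 can reveal just a few stray molecules.

If the water band persists, move at least one primer outside the genotyping amplicon so the carryover can't amplify.

For the figure, run Cre-positive B cells, Cre-negative floxed B cells, T cells from the Cre-positive mouse and water on one gel. A faint floxed band in fresh DNA with clean blanks can reflect a few non-B or undeleted cells, and is fine to show. Warn whoever does the ear clips, because recent genotypes may need repeating.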